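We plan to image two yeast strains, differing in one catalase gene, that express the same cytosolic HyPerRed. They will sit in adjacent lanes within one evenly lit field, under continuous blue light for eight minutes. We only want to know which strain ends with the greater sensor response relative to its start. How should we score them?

Your stimulus also hits your reporter, and a treatment that degrades a reporter can hide the response it provokes. Blue light bleaches HyPerRed, so traces can fall after about two minutes while peroxide rises. Establishing the size or sign of a change then takes division by the insensitive C199S probe.

To reverse a ranking, though, bleaching must differ between the groups. Yours have the same protein in the same compartment under the same light. Correction would divide both by one number and leave their order untouched.

Simply divide each cell's final fluorescence by its starting value, and compare strains across independent cultures. The higher value marks the greater response, even if both are below 1.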